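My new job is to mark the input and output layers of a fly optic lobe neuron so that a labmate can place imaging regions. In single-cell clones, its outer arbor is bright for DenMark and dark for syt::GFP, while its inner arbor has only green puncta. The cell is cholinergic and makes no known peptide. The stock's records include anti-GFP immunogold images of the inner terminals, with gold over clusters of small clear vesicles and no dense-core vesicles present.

A rushed map could miss output from the outer arbor if this were a peptidergic cell whose syt::GFP mainly rode on dense-core vesicles. In that situation, I could not use bright terminals to vouch for the detection of clear-vesicle synapses elsewhere.

Here, though, the gold particles put the reporter on clear vesicles, and there is no sign of a peptide pool to draw it away. The inner puncta are therefore a suitable positive control. I can give the dark outer arbor its usual interpretation without ordering more stocks.

I will outline both arbors in each clone, subtract background and compare the two channels under matching settings. I will count distinct green puncta as likely release sites and disregard any smooth, faint signal in the connecting neurite, which is probably transport. Once I have checked that the layers agree between clones, I will mark the outer one as input and the inner one as output. My labmate can place the imaging regions from that map.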